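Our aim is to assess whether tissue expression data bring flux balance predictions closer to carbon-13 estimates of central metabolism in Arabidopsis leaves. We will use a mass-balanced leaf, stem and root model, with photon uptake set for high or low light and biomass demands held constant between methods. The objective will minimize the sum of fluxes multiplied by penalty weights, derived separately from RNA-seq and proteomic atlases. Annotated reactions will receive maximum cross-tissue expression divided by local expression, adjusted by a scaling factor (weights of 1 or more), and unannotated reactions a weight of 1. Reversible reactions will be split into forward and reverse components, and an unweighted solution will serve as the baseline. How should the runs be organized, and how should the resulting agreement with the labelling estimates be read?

My first thought is that a weight of 1 makes unannotated reactions cheap, so flux might detour through them. To distort the comparison, though, they would have to form complete, balanced bypasses around the measured reactions. Central metabolism is well annotated, and unannotated steps tend to be transport, exchange or spontaneous reactions. Photosynthetic enzymes, being most expressed in leaves, will also have weights near 1 there. I therefore expect local rerouting at most, which I can check by giving unannotated reactions the median weight.

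I also wonder whether an improvement could reflect an arbitrary choice among equally optimal solutions, or just a few large fluxes. That is plausible for individual reactions, especially when surplus light must be dissipated, but flux variability analysis at the optimum and errors broken down by pathway will expose it.

I would go ahead, running the unweighted baseline and both weight sets at each light level, with identical constraints and a preset range of scaling factors. I would recombine split reactions into net fluxes, map the leaf fluxes to the matching labelling network, and put both on the same basis, such as net CO2 assimilation. I would report the whole scaling curve, or choose the factor at one light level and test it at the other. Lower error than baseline across a broad range, beyond the flux variability and labelling uncertainty, would mean that expression weighting improves agreement for central leaf metabolism. Agreement between the two atlases would strengthen that reading, while stem and root predictions would remain untested.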